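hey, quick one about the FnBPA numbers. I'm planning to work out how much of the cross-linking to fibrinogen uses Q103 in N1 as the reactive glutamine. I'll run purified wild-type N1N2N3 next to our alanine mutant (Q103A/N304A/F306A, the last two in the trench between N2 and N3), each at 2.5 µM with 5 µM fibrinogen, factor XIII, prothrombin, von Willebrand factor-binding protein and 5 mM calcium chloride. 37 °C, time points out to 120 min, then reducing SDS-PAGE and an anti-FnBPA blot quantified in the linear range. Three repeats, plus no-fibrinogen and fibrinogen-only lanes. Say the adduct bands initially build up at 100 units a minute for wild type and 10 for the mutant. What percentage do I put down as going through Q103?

Let's start with the tempting sum: 100 minus 10, over 100, gives 90%. That works only if the mutant loses Q103 while every other route to cross-linking carries on at its normal rate.

Now let's draw the protein. Q103 sits in N1, but N304 and F306 sit in the N2–N3 trench, which binds the end of the fibrinogen γ chain by dock, lock and latch. Those two substitutions are expected to cripple that binding. So we have removed a candidate glutamine and also the docking that holds FnBPA beside its partner while activated factor XIII acts.

Could that explain a tenfold drop? Wild-type affinity is roughly in the micromolar range, so at 5 µM fibrinogen a substantial share of our FnBPA should be bound. If we take an illustrative Kd of 1 µM, about three quarters is bound. Weaken that fiftyfold and we have about a tenth bound, which is nearly the whole observed drop without touching Q103. We have no large excess of fibrinogen to rescue binding, and an initial rate is especially sensitive to lost docking.

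So we can draw two very different pictures. In one, Q103 carries nearly all the reaction and docking matters little. In the other, different residues carry most of it, but they need docking. Both could give 100 versus 10, and the no-fibrinogen and fibrinogen-only lanes cannot distinguish them.

We therefore can't put down any percentage for Q103. What we can write is that the triple mutant forms adducts at 10% of the wild-type initial rate. To get your number, we need Q103A alone, with a check that it binds fibrinogen normally, and ideally N304A/F306A alone alongside it. If the single mutant also gives 10, we can say that about 90% of the initial rate depends on Q103. Mass spectrometry of the cross-linked peptides would confirm that it is the residue actually used.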